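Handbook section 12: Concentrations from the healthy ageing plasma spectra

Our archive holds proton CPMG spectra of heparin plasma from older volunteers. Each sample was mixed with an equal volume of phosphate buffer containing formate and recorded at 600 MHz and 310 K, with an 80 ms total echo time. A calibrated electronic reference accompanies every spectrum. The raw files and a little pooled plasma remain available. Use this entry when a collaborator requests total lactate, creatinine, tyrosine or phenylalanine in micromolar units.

These spectra arise from an echo train that lets rapidly relaxing signals decay before detection. That removes the protein background, but also some signal from metabolites that bind protein, so plain integration typically reads up to 30% low. When binding is in fast exchange, the remaining peak widens in step with the loss, allowing us to estimate the total.

1. Calculate visible concentrations from the electronic reference and double them for dilution. Never use TSP in plasma, because it binds albumin.

2. Fit one resolved line per metabolite in every spectrum and record its full width at half maximum in Hz. Deconvolve multiplets and inspect the fits, since a 0.1 Hz error moves the correction factor by about 0.06.

3. Fit formate near 8.45 ppm as well. It does not bind protein, so its width tracks shimming.

4. Measure the same lines, including formate, in well-shimmed protein-free standards with matching buffer, temperature and apodization. These supply the unbound widths and can be recorded now.

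5. Subtract the standard's formate width from the sample's to obtain the shim term. Subtract both that term and the standard's metabolite width from the sample's metabolite width. The remainder, B, reflects binding. A clearly negative value suggests a bad fit or reference.

6. Calculate **Total = Visible × (0.567 × B + 0.9984)** for each metabolite in each sample, because binding differs among donors. With B at 0.40 Hz, 70 µM becomes 86 µM. Add no T₂ correction, which would count the loss twice.

7. Compare corrected and methanol-extracted values for the pooled plasma, because the coefficients come from a single spectrometer at our settings. Expect agreement within roughly 10%, so smaller corrections may not help.

Report linewidth-corrected estimates of total concentration. Incomplete T₁ recovery remains uncorrected, and vanished peaks, slow exchange and inseparable overlap are beyond this procedure.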